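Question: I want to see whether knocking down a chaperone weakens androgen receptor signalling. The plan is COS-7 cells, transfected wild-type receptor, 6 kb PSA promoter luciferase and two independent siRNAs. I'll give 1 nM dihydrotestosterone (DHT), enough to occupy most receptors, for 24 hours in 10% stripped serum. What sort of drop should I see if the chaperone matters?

Best answer: Your stimulus is sized for one process, but you're measuring another. Thresholds don't necessarily transfer, and below its own threshold a working system looks unresponsive. People who test touch in rats meet this when the filaments used on paws prove too weak to make a feeding animal pull its chin away. Stiffer ones reveal the response.

Your promoter may be the chin here. You could see almost no drop because the control cells were never induced, and wrongly call the chaperone dispensable.

How much DHT a reporter needs depends on its promoter, and occupancy can be a poor guide. Under your conditions, PSA may manage just one- to twofold at 1 nM and then jump to around twentyfold at 10 nM. A tandem-element reporter responds well at 1 nM.

Experience varies among labs, so first try both reporters in control-siRNA cells with vehicle, 1, 3, 5, 10 and 30 nM. Do the knockdown where PSA is clearly induced, or use the tandem reporter if you must stay at 1 nM.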